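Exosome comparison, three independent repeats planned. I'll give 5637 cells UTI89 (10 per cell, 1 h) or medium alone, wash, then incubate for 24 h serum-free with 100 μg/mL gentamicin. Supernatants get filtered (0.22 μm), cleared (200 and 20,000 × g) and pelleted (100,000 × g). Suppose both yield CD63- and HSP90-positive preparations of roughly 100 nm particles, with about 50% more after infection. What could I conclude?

Suppose we turn out to be wrong despite good markers and sizing. Working backwards, we would suspect the infection step, because dying cells shed small vesicles that can carry both markers. An extra 5% of cells dying would explain the rise if each contributed roughly ten times its usual output. UTI89 makes haemolysin, but ten bacteria per cell for an hour is a mild exposure. We then wash away early debris, stop extracellular growth and remove larger fragments, while both arms share the serum starvation. Death probably contributes little, and cell counts with LDH at harvest would check that.

Could we be counting bacterial vesicles? They would co-pellet, but washing leaves perhaps one bacterium per cell or fewer. Roughly tens of vesicles from each would compete with hundreds to thousands from each host cell, so they are unlikely to supply the whole increase.

We can conclude that 5637 cells release small vesicles with exosome markers in both conditions, and that infection raises the recovered yield about 1.5-fold. Increased release is the likeliest reading, and we should express it per viable cell. Size and these markers do not prove endosomal origin, so we would call them exosome-enriched small extracellular vesicles.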